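A mouse that walks badly after spinal injury is easily assumed to have lost more nerve fibres. Yet mice lacking alpha-synuclein can keep more fibres than controls and still walk worse, probably because their surviving circuits get too little dopamine drive.

Soil can mislead in a similar way. Added sugar can lower the carbon dioxide released from old organic matter even as nitrogen release rises, possibly because microbes respire the sugar while still dismantling that matter. In both cases, the intervention seems to alter how a process becomes visible.

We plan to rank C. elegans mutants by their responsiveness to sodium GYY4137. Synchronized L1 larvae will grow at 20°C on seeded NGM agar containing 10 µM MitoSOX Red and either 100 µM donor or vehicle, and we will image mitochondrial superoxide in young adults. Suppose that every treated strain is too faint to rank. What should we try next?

Here too the intervention can reach the means of measurement, and disabling that would erase real differences. Superoxide corresponds to the fibres or the decomposition, fluorescence to walking or gas release, and working dye to the link between them. Losing the dye would make even an unresponsive mutant look fully responsive.

At these concentrations, GYY4137 can quench MitoSOX on the plate, leaving worms barely fluorescent. The evidence is limited and the chemistry unknown. Unlike the mouse's problem, this one can arise outside the animal, so pilot keeping the reagents apart.

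1. Without worms, compare seeded plates holding vehicle, donor, dye plus vehicle, and dye plus donor. Repeat in buffer with xanthine and xanthine oxidase to supply superoxide.
2. Grow each strain on donor or vehicle without dye.
3. Wash three times in M9, then stain in darkness on donor-free 10 µM MitoSOX plates, just long enough for a clear vehicle signal.
4. Clear gut dye for one hour on plain seeded plates, and image the terminal pharyngeal bulb at fixed settings.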